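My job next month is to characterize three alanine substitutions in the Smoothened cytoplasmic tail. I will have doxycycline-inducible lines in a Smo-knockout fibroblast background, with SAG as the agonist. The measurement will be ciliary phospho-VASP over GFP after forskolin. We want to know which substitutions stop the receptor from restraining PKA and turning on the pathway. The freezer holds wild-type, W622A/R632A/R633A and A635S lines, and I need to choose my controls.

The usual approach would be to take the transcriptionally dead triple mutant as my no-suppression control and call every low ratio active. That fails because the triple mutant still suppresses this reporter while leaving Gli1 uninduced.

I will therefore collect both the ratio and Gli1 mRNA, with and without SAG, for each substitution beside knockout and wild-type cells. A635S will be my control for impaired suppression. It lowers the signal less than wild type and fails to induce Gli1, though I can't assume it will read as high as the knockout. Other labs' results are mixed, so I will check how both stock mutants behave here.

Ciliary Smoothened levels need to match across the expressing lines. If wild type with SAG looks like the knockout, I will fix the assay first.

Should a substitution split the readouts, I can try a SAG titration beside wild type, although that isn't established to reveal a partial defect. Either way, I will report suppression and transcription separately for all three.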